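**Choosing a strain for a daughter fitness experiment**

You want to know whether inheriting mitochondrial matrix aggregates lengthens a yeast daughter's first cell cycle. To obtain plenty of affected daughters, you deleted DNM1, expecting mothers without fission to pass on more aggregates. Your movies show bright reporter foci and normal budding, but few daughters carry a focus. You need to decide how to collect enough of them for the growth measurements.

**Likely cause.** Look for nets in the mitochondrial channel. Fusion builds these when Dnm1 is missing, and aggregates gather inside them. Mothers can then retain aggregates even better than wild type. Treating dnm1Δ daughters as a heavily burdened group could therefore make aggregates seem harmless, and rescaling by mitochondrial volume will not help.

**Remedy.**

1. Knock out FZO1 in your existing mutant. Removing fusion before fission risks losing mitochondrial DNA, which itself slows growth.
2. Make dnm1Δ mgm1Δ in the same way. Its matrix is thought to be discontinuous, so expect the least clustering and the most transmission.
3. Verify that both strains are tubular and still have mitochondrial DNA.
4. Induce for roughly 90 minutes, follow cells for at least as long again, and confirm that more buds receive foci than in wild type.
5. Time the cycles of daughters with and without foci within each strain.

**Caution.** Losing fusion or altering cristae may affect growth independently, so include uninduced controls. The retention evidence rests on one model protein in one background, so check your own yield before scaling up.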